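Dear colleague,

Two batches of artificial membrane vesicles can give a bright fusion signal, and then a faint one when their fluorescent labels are exchanged. Possibly dye moves between them without fusion. Replicates with the original labelling give no warning, so careful workers run both arrangements.

Likewise, rabbits given an identical vaccine in different cohorts can make antibodies of different potency, and nobody knows why. Assaying stored sera again only reproduces their cohort's value. In both cases, repetition preserves the very circumstance that sways the answer. Now consider your plan.

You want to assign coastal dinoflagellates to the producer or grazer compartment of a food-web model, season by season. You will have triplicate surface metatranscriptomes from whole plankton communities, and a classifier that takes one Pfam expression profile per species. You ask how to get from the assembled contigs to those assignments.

You will have to bin contigs against a reference database, and your triplicates will share it as the vesicle replicates share their labelling. Its gaps probably masquerade as unexpressed genes, so three agreeing samples could put a grazer among your producers. Vaccine workers can fix their problem by immunizing the groups together, but we have no database known to be right.

The database can decide the trophic call, so bin separately with EukProt and PhyloDB, using the same settings. Best hits above 90% identity are a workable, though unvalidated, start. Check every call against the bin's photosynthesis, carbon fixation and digestion transcripts, because both databases can call a known grazer phototrophic. Assign a compartment where the calls and pathways agree, and otherwise run your model with each assignment.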